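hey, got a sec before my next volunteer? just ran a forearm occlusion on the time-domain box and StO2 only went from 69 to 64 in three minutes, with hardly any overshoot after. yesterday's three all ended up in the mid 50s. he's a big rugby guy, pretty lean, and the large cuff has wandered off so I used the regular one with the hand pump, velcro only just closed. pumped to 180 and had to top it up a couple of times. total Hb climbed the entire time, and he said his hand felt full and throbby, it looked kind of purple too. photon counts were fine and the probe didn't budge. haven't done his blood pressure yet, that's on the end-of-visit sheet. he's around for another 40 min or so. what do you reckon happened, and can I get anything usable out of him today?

That was almost certainly a venous occlusion. The undersized cuff at 180 let arterial blood in but not out, hence the rising total Hb and purple hand. Exclude that run, but you've time to repeat it.

1. Take the cuff off and rest him 15 minutes, until colour, StO2 and total Hb return to baseline.
2. Borrow a large or thigh cuff, check it holds pressure, and take his blood pressure on the other arm.
3. Inflate quickly to at least 50 above systolic, usually 220 to 250, within your protocol's limit.
4. Check the radial pulse is gone and total Hb levels off within 30 seconds. If not, deflate.

Log it as a second occlusion. If nothing fits, or his hand still feels odd, rebook him.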